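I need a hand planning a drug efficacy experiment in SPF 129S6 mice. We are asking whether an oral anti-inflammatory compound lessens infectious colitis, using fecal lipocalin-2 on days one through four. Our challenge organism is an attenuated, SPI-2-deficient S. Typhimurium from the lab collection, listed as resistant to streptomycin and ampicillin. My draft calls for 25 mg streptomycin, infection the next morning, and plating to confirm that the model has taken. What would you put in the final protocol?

The most important edit is to pretreat with ampicillin. Your compound can only show a benefit if vehicle-treated mice are inflamed. With streptomycin, a SPI-2 mutant may colonize densely yet leave lipocalin-2 near baseline on day one and only moderately raised by day four, even though SPI-1 works. Plating would pass a model that gives you little to treat. Ampicillin leaves a different resident community, and the first-day signal can be on the order of a hundred times greater.

With the change covered by your animal protocol, proceed as follows.

1. Verify the listed ampicillin resistance in the stock you will use. Drug remaining in the gut could suppress a sensitive inoculum.
2. Give each mouse a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water.
3. Collect feces just before infection. Lipocalin-2 should be low or undetectable, showing that the mice were not already inflamed.
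4. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.
5. On day one, check both colonization and disease. Expect about 10^9 CFU/g and lipocalin-2 clearly beyond the 200 ng/g threshold, and confirm by cecal histology in a subset.
6. Pretreat the compound and vehicle arms identically, and spread litters across both so that microbiota differences do not mimic efficacy. If you add a knockout arm, use littermate controls.

Run this without the compound first, through day four, with the actual challenge strain, since any plasmid it carries could affect virulence. Ampicillin's advantage applies to 129S6 as well as C57BL/6 mice, but the evidence is limited and its size in your animals is uncertain. If the pilot shows heavy shedding with little inflammation, revisit the pretreatment before calling the mice resistant. Earlier streptomycin cohorts cannot serve as controls.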